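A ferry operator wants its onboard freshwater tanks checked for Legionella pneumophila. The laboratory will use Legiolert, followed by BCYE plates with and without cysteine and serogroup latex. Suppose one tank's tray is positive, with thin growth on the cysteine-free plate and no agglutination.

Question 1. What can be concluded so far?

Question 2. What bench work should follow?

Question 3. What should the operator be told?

Answer 1. A hasty "false positive" could clear a contaminated tank. In Southern Nevada groundwater checked with Oxoid latex, some Legiolert wells containing L. pneumophila grow weakly without cysteine and do not agglutinate. Tank water lies outside that known setting, so treat the same failure as possible and the species as not excluded.

Answer 2. Test the well fluid itself by mip qPCR or MALDI-MS, since neither depends on cysteine requirement or latex antigens. Growing isolates first adds two days or more for little benefit. For qPCR, collect cells from 1 mL of a large positive well at 13,000 × g for 2 minutes. Heat them in 200 µL molecular-grade water at 95°C for 10 minutes. Run 1 µL in a 10 µL species-specific reaction with 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each mip primer, 0.25 µL of 20 µM probe and water.

Answer 3. Tell the operator now that the tank is presumptive for L. pneumophila. Upgrade that to confirmed on a positive species test, and withdraw it only after further positive wells also test negative.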